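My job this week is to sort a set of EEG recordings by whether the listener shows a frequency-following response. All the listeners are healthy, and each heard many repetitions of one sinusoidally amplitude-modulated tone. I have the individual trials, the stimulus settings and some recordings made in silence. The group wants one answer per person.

I cannot stop at the carrier, because some healthy people respond detectably only at a sideband. I will list the carrier and the carrier plus and minus the modulation frequency in advance, then discard any that land on mains harmonics. For the K remaining targets, I will divide power by the mean of M neighboring noise bins and compare it with F(2, 2M). Any target passing at 0.05/K counts, and only failure at all of them means "not detected." The benefit is probably small and is thinly documented, so I will count the added responders and check false positives in silence.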